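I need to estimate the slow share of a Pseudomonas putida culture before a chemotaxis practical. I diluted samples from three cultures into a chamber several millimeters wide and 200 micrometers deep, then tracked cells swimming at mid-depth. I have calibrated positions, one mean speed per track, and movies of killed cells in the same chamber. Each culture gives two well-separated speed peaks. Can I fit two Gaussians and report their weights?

Yes, that fit suits your experiment. Per-cell averages become misleading when bacteria are held in cell-sized traps, where capable swimmers can enter prolonged slow spells, possibly because the walls hinder flagellar bundling. Such recordings need to be resolved in time before cells are classified. Your cells are swimming about 100 micrometers from the floor and ceiling, so that cause is absent.

1. Check the killed-cell movies for drift, and subtract any bulk flow from the velocities. Note the apparent speed that Brownian motion and localization error produce on their own.

2. Apply the same tracking quality rules to every culture. Avoid demanding very long tracks, because fast cells leave the focal plane sooner.

3. Keep one mean speed per track, joining fragments that clearly belong to the same cell. Brief reorientations are part of ordinary swimming and can stay in the average.

4. For each culture, fit p(v) = w N(v; μ1, σ1) + (1 − w) N(v; μ2, σ2) to the unbinned speeds by maximum likelihood. Here N is a normal density and μ1 is the lower mean, so w is the slow fraction of tracks.

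5. Overlay the fit on the histogram to confirm that it describes both peaks. Compare the lower peak with the killed cells, and say if the two cannot be distinguished.

6. Check the weight using only tracks present in a few widely spaced frames. Fast cells enter the field more often and can contribute extra tracks, so use this snapshot estimate if the two disagree.

7. Report each culture's fraction, their mean and spread, and both peak speeds. Include the medium, temperature and typical track duration.

You can then present the lower component's weight as the share of cells moving slowly under those conditions.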